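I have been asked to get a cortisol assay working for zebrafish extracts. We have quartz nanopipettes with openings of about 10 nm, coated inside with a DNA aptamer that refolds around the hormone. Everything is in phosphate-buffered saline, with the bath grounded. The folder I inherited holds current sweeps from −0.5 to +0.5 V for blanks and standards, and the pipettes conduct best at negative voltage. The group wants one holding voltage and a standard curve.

My instinct is to take −0.5 V for its larger current, but that assumes binding scales both polarities alike. What does refolding actually do? If the DNA layer contracts, its charge becomes denser and rectification strengthens, pushing the large current up and the small one down. A tighter layer probably also slows ions, pulling both down. So the effects oppose each other at negative bias and add at positive bias. Expansion reverses both and raises the small current.

I will therefore build the curve at +0.5 V, plotting (I − I0)/I0 against cortisol, where I0 is that pipette's blank. I should be prepared for changes of only about a tenth. The standards must set the working range, since saturation can come well below the solution dissociation constant.

I don't know which way this aptamer moves. A frequency rise on a quartz crystal microbalance would suggest contraction, and hence a falling current. Few aptamers have been examined this way, so I will keep the full sweeps, compare both polarities, and check that a scrambled coating stays flat.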